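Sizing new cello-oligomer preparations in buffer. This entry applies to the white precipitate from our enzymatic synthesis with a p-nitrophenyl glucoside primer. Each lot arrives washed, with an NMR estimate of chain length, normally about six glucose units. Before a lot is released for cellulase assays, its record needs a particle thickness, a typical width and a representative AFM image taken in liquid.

The usual choice, borrowed from native nanocrystals, is graphite. Here it gives soft, round, badly tracked features whose believable height hides their unreliable outlines.

1. Cleave fresh mica and leave it untreated, because this hydrophilic surface shows rigid sheets.
2. Spread 60 µL of 4 mg/mL aqueous suspension on 1 cm² and air-dry for 16 hours at room temperature. This deposition works, whereas dilute, never-dried alternatives are untested.
3. Remove loose material with deionised water, and remove droplets with gentle carbon dioxide.
4. Apply a nail polish rim to confine the liquid. Once it sets, add 220 µL of 50 mM sodium acetate, pH 5.0.
5. Tap lightly with a 0.25 N/m probe of 5 nm radius, since sheets can be displaced.
6. Profile lone sheets several times, because overlaps inflate thickness. Expect roughly 4 nm.
7. Compare trace, retrace and a repeat scan, since height cannot vouch for shape.
8. Record the dimensions as mica-bound, dried and rehydrated, because preparation may alter them.

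Evidence for the support effect is thin. To verify it, image one lot on both surfaces.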